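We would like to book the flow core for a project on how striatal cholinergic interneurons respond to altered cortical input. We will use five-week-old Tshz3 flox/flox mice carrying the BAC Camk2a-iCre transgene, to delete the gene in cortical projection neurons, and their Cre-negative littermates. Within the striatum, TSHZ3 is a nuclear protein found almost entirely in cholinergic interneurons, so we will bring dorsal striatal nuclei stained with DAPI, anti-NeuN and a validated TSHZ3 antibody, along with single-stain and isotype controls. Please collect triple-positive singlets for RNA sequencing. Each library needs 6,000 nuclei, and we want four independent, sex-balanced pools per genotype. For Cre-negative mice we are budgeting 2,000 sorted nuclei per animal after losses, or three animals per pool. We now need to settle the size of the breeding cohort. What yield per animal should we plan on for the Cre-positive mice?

The sort depends on TSHZ3, which is the product of the gene being deleted. I can carry the figure of 2,000 nuclei over to Cre-positive mice only if their cholinergic interneurons escape recombination, so I need to consider how cortical this driver really is.

Camk2a drivers are active broadly in the forebrain, including the striatum. Recombination in medium spiny neurons would hardly affect this gate, since they mostly lack TSHZ3 anyway. Mature cholinergic interneurons express little CaMKII alpha, which is initially reassuring. But a BAC transgene need not match the native gene exactly, and even brief Cre expression earlier in life deletes permanently. I therefore see a substantial risk that some of these interneurons have lost TSHZ3 by five weeks, although I cannot infer the fraction.

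Those nuclei would still stain with DAPI and NeuN, but would be discarded among the other neurons. Antibody validation, single stains and isotypes would not flag the loss, because the antibody would be correctly reporting an absent protein. If half were affected, I would expect about 1,000 nuclei per mouse and six mice per pool. If nearly all were affected, no practical cohort would suffice.

I would not simply breed extra animals to compensate. The mutant libraries would contain only the interneurons that retained TSHZ3, perhaps with a greater share of stray cell types, while the control libraries would represent the whole population. Differences between subtypes could then look like a response to cortical input. Sorting on an independent cholinergic marker would recover the missing nuclei, but their expression would also reflect their own loss of Tshz3.

So I would leave the Cre-positive yield unset, and hold the full cohort and booking until you have stained dorsal striatal sections from about three five-week-old mice per genotype for ChAT and TSHZ3. Count both the density of ChAT cells and the fraction with TSHZ3-positive nuclei, to separate missing cells from missing label. If both match the controls, plan on 2,000 nuclei and twelve mice per genotype. If an appreciable fraction has lost TSHZ3, the question needs a more cortex-restricted deletion before you breed at scale.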